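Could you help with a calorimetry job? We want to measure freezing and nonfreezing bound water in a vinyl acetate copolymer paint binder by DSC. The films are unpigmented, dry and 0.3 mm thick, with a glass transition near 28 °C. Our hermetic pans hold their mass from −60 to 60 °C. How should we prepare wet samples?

Most people would worry about evaporation during the scan, but pans that hold their mass rule that out.

I would ask instead how long your samples need to reach the state you want to measure. Anything that responds slowly looks unresponsive when tested early. Brain slices from old rats, for instance, seem poor at weakening their synapses four hours after cutting, yet nearly match younger tissue a couple of hours later.

Your slow step could be water entering the polymer. Whatever is still outside counts as free, so you would underrate the binder's uptake. Acrylic latex films wetted in the pan and scanned promptly show no freezing bound water and roughly 15–50% too little total bound water, even with thermal cycling, probably for this reason.

For your copolymer that is only a suspicion. Immerse weighed pieces in excess deionized water for seven days before sealing them in pans, and weigh companions daily to see whether uptake levels off. Compare their cooling scans with that of a freshly wetted piece. If soaking adds bound water or reveals a colder exotherm, soak every sample.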